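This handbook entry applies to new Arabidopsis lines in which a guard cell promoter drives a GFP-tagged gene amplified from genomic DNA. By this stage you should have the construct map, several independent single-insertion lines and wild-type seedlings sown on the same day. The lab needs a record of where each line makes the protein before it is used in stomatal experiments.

A quick look at stomata could wrongly certify a line as guard-cell-specific, because introns can add tissues. Worm germline transgenes can likewise be expressed in gut, possibly through intronic GATA-factor sites.

1. List and scan the retained introns, because predictions must cover the whole construct. Motif hits are only leads.
2. Image whole seedlings, including long exposures, to catch dim tissues.
3. Subtract each tissue's mean in identically imaged wild type, because unexpected glow may or may not be autofluorescence.
4. Record GFP-specific excess beyond control variation as probably real if independent lines share it, since recurrence argues against insertion effects.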